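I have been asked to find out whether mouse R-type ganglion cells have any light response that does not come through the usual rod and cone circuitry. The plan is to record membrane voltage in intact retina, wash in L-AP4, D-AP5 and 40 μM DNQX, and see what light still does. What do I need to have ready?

I need ACET as well. Those three drugs leave part of the OFF input to R-cells working, so the cells stay hyperpolarized during light and sometimes burst when it ends. I could easily mistake that for the response I am looking for. ACET at 1 μM removes most of it. Labs differ in their results, and population spiking can hide the leftover input, so I will compare voltage traces before and after adding it. My answer will come from the recordings made in all four drugs.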